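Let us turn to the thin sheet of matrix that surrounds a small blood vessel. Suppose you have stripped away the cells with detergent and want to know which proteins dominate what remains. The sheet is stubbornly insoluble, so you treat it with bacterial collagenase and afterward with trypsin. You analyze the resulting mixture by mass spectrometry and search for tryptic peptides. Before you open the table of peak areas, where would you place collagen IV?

Most people start by crossing it off the top of the list, since collagenase makes fragments that the search cannot recognize. Yet if you put it down beside nidogen, you can be severalfold too low. In retinal vessels, expect something like an eighth to a fifth of matrix signal. That makes it a leader, though not necessarily the winner.

Why does it hold up? Losing sequence coverage is different from losing intensity. The NC1 end domains resist collagenase, and they probably supply a few very strong peptides, although that explanation is untested.

So keep the entire collagenase digest. Reduce it, alkylate it, add trypsin overnight, and verify with a spin and a microscope that everything has dissolved. After your usual search, divide the summed collagen IV areas by the total matrix area, leaving out cellular proteins, and multiply by 100. Then see whether α1 is about double α2. If collagen looks faint, investigate solubilization and the NC1 peptides.

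Remember that these are signal shares with little evidence behind them. For another tissue, find the range from your own replicates.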